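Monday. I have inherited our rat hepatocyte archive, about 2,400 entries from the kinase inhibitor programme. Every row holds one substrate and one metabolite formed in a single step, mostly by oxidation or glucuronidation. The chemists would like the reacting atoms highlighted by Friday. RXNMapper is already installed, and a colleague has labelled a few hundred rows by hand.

My first thought is to run what is installed and mark changed bonds. But where would it find the glucuronide atoms? We never recorded the donor, or any oxygen source. RXNMapper may borrow atoms from elsewhere in the substrate, and I would be highlighting changes that never happened.

That is the likely reason to expect nearly twenty percentage points fewer exact labels than with plain maximum common substructure (MCS) alignment. I will start with MCS. LocalMapper should do about as well, so I cannot dismiss all learned mappers.

The ranking rests on limited evidence, and the hand labels let me check it. I must tally exact, partial and neighbour-only matches separately, because counting any overlap would reward one true site surrounded by false ones. In the partial matches, I will look for old atoms mapped into new groups.

Alignment still needs chemical rules afterwards. Having standardised charges and tautomers, I will label atoms gaining a neighbour in additions, treat cleavages separately, add symmetric equivalents and save my review time for complex changes.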